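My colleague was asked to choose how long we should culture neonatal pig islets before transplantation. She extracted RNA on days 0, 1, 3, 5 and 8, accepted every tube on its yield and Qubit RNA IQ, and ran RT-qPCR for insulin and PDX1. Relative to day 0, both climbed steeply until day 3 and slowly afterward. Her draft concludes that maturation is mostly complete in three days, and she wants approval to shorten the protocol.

Approval should wait, because that climb could reflect improving RNA integrity. Presume days 0 and 1 are degraded, probably by RNase from acinar cells that are mostly gone by day 3. IQ can pass such RNA although it amplifies poorly, and normalization may not compensate. Evidence for this weakness is limited, so she should run her leftover RNA on a Bioanalyzer and compare scores. She should keep time points with similar RNA integrity numbers, ideally 7 or more, drop samples below 5, and choose the culture length using the earliest sound baseline.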